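Dear Tomas,

When is it too soon to call two things the same? Fungal variants that secrete extra enzyme can be indistinguishable from their parent as young germlings. After about three days of induction they can be picked out, probably because their altered processing only counts once secretion is heavy.

Human cells given splicing inhibitors lose much of their ability to build stress granules, the clumps of RNA and protein that form in adversity. You can't see that loss until you apply a stressor, because resting controls build almost none either. Each test has to call on an ability before it can measure it.

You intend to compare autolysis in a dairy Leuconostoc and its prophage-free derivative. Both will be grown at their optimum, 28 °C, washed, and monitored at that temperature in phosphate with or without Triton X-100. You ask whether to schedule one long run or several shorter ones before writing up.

Settle the conditions before the calendar. I suspect that your cells in plain buffer will be as untested as the germlings and resting cultures, so that either schedule could understate the prophage's effect.

The particulars come from one family of Lactococcus lactis. There, plain buffer at 30 °C gives too little lysis, Triton masks the strain difference, possibly through its action on membranes, and detergent-free buffer at 37 °C reveals it. Leuconostoc needs its own check.

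Schedule 28 °C and a moderately higher temperature, say 35 °C, each with and without 0.05% Triton. Make warm, detergent-free buffer a main comparison, since a hidden gap should appear there if the pattern carries over. Use at least three independent cultures per strain, read every 15 minutes, extend any run with little lysis, and reserve a second day for repetition.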